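A brain imager would naturally assume that a result which replicates across listeners is secure. Yet the neural network layer that best matches an auditory region can change with the comparison metric, because one metric reweights the network's features and another does not. Recruiting more listeners leaves this dependence hidden.

An ecologist inferring plankton feeding from RNA can likewise find a seasonal switch with one reference database and lose it with another, probably because gaps in a reference resemble silent genes. In each field, repeats test the sample while leaving the way of observing it unchallenged.

**Exercise**

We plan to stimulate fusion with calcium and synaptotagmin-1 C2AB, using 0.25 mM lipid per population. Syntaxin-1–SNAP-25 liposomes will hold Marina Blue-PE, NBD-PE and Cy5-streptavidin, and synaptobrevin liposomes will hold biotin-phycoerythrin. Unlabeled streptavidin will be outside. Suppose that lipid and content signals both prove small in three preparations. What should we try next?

**Solution**

The preparations correspond to extra listeners or resampled reads, and the allocation of probes to the metric or database. Since that allocation never changes, consistency cannot show that the small amplitudes belong to the reaction itself. It is a particular fact of this system that the planned allocation tends to give weaker signals. We might wrongly discard good C2AB as inactive.

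With C2AB, both readouts can change greatly when the probes change sides, so try that before altering the proteins. Unlike a reanalysis, this requires new material. Make all four batches afresh, including synaptobrevin liposomes with the dyes and Cy5-streptavidin, and syntaxin-1–SNAP-25 liposomes with phycoerythrin. Use 1.5 mol% of each dye and load each content probe at 4 µM. Verify matching size, lipid, protein incorporation and spectra, then run both orientations together. If the new one is brighter, do not adopt it as the truth. Report both and leave the extent of fusion unresolved.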